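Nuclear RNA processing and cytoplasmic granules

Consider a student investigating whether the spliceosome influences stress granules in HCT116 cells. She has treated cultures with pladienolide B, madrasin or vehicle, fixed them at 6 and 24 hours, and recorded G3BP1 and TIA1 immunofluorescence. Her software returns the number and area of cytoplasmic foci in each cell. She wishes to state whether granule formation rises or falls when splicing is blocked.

Two questions must be answered separately: what the foci are, and whether the cells remain able to build granules.

Identity requires more than G3BP1 and TIA1, which also enter other assemblies. With arsenite-treated cells as a positive control, draw line profiles through foci co-stained for eIF3b, eIF4B or RPS6. Test dissolution with cycloheximide (100 μg/ml, 30 minutes) and prevention with ISRIB (5 μM, 3 hours beforehand), and measure phosphorylated over total eIF2α. Madrasin foci lack the three proteins, tolerate both drugs and arise without extra phosphorylation, so they are termed stress-like granules. No single test is decisive.

Capacity can be seen only under stress, because the resting count is already near zero. Run every treatment with and without a terminal 30-minute pulse of 0.25 mM arsenite. Pladienolide B at 0.5 μM typically makes granules smaller after several hours and almost absent after a day. Analyze areas nested within experiments, and confirm with SF3B1 depletion and thapsigargin. Few cell lines have been examined, so establish the time course locally.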